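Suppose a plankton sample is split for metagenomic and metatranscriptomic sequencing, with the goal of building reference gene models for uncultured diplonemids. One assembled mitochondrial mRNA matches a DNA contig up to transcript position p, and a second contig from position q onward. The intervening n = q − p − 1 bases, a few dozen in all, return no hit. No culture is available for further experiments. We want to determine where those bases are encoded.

Continue both existing matches into their genomic flanks, permitting A-to-G and C-to-T changes, before postulating a third piece. This rule follows from how the RNA is made.

Each gene piece, or module, is transcribed with flanking sequence, trimmed and joined to its neighbours. Some adenosines become inosines, read as G, and some cytidines become uridines, read as T. These edits often cluster near module ends. A local aligner penalises each one and gets its best score by dropping the cluster. Thus p and q need not be the true boundaries.

Substitution neither moves bases nor changes their number. Any dropped bases must therefore lie immediately after the first genomic match or immediately before the second. Extract somewhat more than n bases at each place, in transcript orientation, and compare without gaps. Both sides may contribute.

Editing also keeps each base within its class, either A/G or C/T. Rewriting G as A and T as C in both sequences therefore restores a true match. With equally frequent bases, unrelated positions agree half the time, giving a chance probability of 0.5^L for L positions. That is one in eight for three bases and about one in a million for twenty.

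Recoding discards direction, so restore the letters and require the genome to hold the A or C at every difference. Appended uridines have no template and may explain a leftover junctional T run of up to about 50 bases.

A fit enlarges a module without raising the count. Record edits, appended uridines and uncertain boundaries separately. Strain variation in seawater could imitate editing, so examine the DNA reads, remap RNA in the reduced alphabet, and seek precursors connecting module body, stretch and unprocessed flank. Expect the edited protein generally to resemble homologues better.

Editing is documented in only some diplonemids, so test every gap. If neither flank fits, search all contigs and raw DNA reads with equal tolerance, leaving the stretch unassigned until located. Its chromosome may be unsampled.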